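# Score the second meiotic division before concluding that repair is restored

A second mutation can make a chromosome-fragmenting mutant look partly rescued in meiosis I while nearly all its cells still end up with broken chromosomes. This happens in male meiosis of Arabidopsis *mnd1 dmc1*, which lacks two recombination proteins. At metaphase I to anaphase I, a large minority of cells show ten apparently intact univalents (chromosomes without a partner), as the *dmc1* single mutant does. The rest show links and fragmentation, milder than in *mnd1* alone. Yet in the second division, after sister chromatids separate, almost every cell has fragments.

It is tempting to count the cells with clean univalents as having repaired their double-strand breaks. Doing so overstates rescue, because looking intact in meiosis I does not mean that a chromosome will survive both divisions. Scoring more first-division cells cannot correct this error.

One possible reason is that cohesion holds broken pieces against their sister chromatids, hiding the damage. Alternatively, unresolved links between sisters may tear as they separate, creating new fragments. Either way, the damage shows after separation, so that is when to look.

**What to do**

- Judge repair from chromosome spreads in the second division, after sisters separate, as at anaphase II. Look for fragments and chromatid links. Their absence indicates repair only if breaks formed in the first place.
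- Include wild type and both single mutants as controls. Univalents segregate randomly, so do not count unequal numbers of whole chromosomes as breakage.
- If meiosis I improves but nearly all second-division cells are fragmented, report a milder meiosis I phenotype with repair still defective.
- Use seed set as supporting evidence. Compare it with both single mutants, because random segregation lowers fertility in *dmc1* even without breakage. In *mnd1 dmc1*, seed set appears to stay near the *mnd1* level and below that of *dmc1*, though the evidence is thin.

Whether the same gap occurs with other mutant combinations, in female meiosis or in other organisms that finish meiosis despite damage isn't established. In such material, compare the fraction of fragmented cells at metaphase I to anaphase I with that at anaphase II in the same individuals. A clear rise means that first-division scoring overstates rescue.

Meiosis I is enough to show failed rescue when damage is already as severe as in the original mutant, as in Arabidopsis *rad51 dmc1* and *xrcc3 dmc1*. Whenever meiosis I looks improved, score the second division before claiming that repair is restored.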